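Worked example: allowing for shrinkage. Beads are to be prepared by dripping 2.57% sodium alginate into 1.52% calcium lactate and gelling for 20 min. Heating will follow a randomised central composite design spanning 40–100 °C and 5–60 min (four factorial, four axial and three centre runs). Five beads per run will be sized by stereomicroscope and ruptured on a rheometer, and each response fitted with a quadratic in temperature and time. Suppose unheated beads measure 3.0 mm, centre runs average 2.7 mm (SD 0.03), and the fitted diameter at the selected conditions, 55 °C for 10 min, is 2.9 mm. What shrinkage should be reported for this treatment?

The relevant comparison is between the unheated diameter and the fitted diameter at the selected conditions, giving (3.0 − 2.9)/3.0, or 3.3%. The 10% reduction in the centre runs belongs to a different treatment, about 70 °C for 32.5 min.

One possible concern is that ten minutes is too short for the beads to experience the nominal temperature. With a radius of 1.5 mm and thermal diffusivity near 0.14 mm²/s, the characteristic heating time is roughly 16 seconds, which is negligible against 600 seconds. Unfinished gelation could also masquerade as thermal shrinkage. However, roughly 50 to 70 mM calcium is diffusing into a gel with a binding demand of similar size, so with an ample bath the front should reach the centre in roughly ten minutes. The twenty minutes allowed should produce beads gelled throughout.

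The other question is whether the fit supports so small a difference. If the stated limits are the axial points of a rotatable design, the selected conditions lie at about −0.7 and −1.2 in coded units. Their distance from the centre is about 1.36, just inside the design radius of 1.41, and a factorial run lies nearby at about 49 °C and 13 min. That run anchors the prediction even if shrinkage levels off at longer times in a way that a quadratic follows imperfectly. The centre-run SD of 0.03 mm implies a prediction standard error of roughly 0.02 to 0.03 mm, or about one percentage point of shrinkage. The 0.1 mm change is several times that, although it merits only one significant figure.

The reported shrinkage should be about 3% in diameter, from 3.0 to 2.9 mm, identified as the fitted value for 55 °C and 10 min. For spherical beads, this corresponds to about 10% in volume.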